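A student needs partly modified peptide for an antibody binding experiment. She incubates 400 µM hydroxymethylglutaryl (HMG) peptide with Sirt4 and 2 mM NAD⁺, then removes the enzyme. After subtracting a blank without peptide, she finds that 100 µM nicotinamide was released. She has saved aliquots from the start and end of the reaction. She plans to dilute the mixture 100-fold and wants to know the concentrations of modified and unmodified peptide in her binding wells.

**1. The usual calculation counts one deacylated peptide per nicotinamide, which overstates the product here. Why?**

Nicotinamide leaves before the acyl group is removed, and HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified. Only roughly 40% of the nicotinamide represents product. Her blank misses this hydrolysis because it lacks the peptide that triggers it.

**2. What should she provisionally expect in the wells?**

Product equals f × nicotinamide, where f is the coupling fraction. With f ≈ 0.4, the mixture holds about 40 µM unmodified peptide and 360 µM HMG peptide. The wells therefore contain about 0.4 µM and 3.6 µM, respectively. Assuming 1:1 would put the unmodified form at 1 µM, about 2.5 times too high.

**3. How can she get concentrations accurate enough for a binding curve?**

The value 0.4 rests on little evidence, so she should measure both peptide forms in her saved aliquots by HPLC or LC-MS against standards. She should confirm that substrate loss matches product formation, then divide the final concentrations by 100.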